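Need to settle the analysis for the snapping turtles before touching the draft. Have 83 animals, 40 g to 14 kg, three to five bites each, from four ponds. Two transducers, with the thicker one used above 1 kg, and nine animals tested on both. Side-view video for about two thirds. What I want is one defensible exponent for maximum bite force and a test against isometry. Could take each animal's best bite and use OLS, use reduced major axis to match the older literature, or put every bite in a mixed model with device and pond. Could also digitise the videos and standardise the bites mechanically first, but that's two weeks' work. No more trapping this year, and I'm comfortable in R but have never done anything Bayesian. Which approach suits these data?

Use each animal's best bite in an OLS regression of log force on log mass, with pond as a fixed effect, after checking the transducers against each other. Four ponds are too few to estimate a random effect well, and nothing here needs Bayesian methods.

The main risk is that device is confounded with size. Estimate the offset as the mean log ratio of best bites in the nine paired animals, adjust the thicker transducer's readings, and keep one value per turtle. Bootstrap both steps about 5,000 times, resampling paired and unpaired animals separately, so the interval includes uncertainty in the offset. Reject isometry if the 95% interval excludes 2/3 for mass, or 2 for a length. Plot the paired ratios against size too, because extra thickness changes gape more in smaller turtles and the offset may not carry to the largest.

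Reduced major axis is worth a supplementary line for comparison with older papers. In a simple regression its slope is the OLS slope divided by the correlation, so they should be close over your 350-fold range, and mass is measured accurately enough to favour OLS. A mixed model of every bite, with animal as a random effect, estimates typical rather than maximal effort, so use it as a check or for repeatability.

I wouldn't commit the two weeks yet, as a third of the animals would remain uncorrected. Spend a day digitising about 15 best bites spanning sizes and devices, measuring gape and bite position as a fraction of jaw length. Regress the log lever correction on log mass, and that slope tells you roughly how far the exponent would move. Digitise the rest only if that shift, or a strong gape trend, could change your conclusion.

Finally, refit without the device adjustment, within each device, and using only the first three bites, since extra attempts inflate maxima. If the isometry verdict changes, report it as unresolved.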